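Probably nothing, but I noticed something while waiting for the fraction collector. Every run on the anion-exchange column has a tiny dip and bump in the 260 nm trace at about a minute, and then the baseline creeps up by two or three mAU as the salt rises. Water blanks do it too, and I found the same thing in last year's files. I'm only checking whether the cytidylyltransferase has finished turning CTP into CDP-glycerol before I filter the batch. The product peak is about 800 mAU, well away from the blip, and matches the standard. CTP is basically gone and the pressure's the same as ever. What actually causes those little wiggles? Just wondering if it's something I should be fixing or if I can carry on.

Carry on and filter the batch, because there's nothing here to fix. With the CTP essentially gone and the product matching your standard, the reaction is done.

The dip and bump at about a minute is the injection disturbance. The plug of liquid you inject has a different composition from the running buffer, and it passes straight through the column. When it reaches the flow cell, the change in refractive index briefly bends the light, which the detector reports as absorbance. Water differs from your buffer too, so the blanks show the same thing.

The slow creep comes from the gradient. Your high-salt buffer absorbs slightly more at 260 nm, usually because of trace impurities in the salt, and its refractive index is different as well. Two or three mAU is ordinary, and it amounts to less than half a percent of your product peak. If you ever want a flatter trace for a figure, subtract a blank run.

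It would only deserve attention if the drift grew noticeably, new peaks appeared in the blanks or retention times began to wander. Fresh buffers and a column wash would be the first things to try then.

Keep the CDP-glycerol cold and near neutral pH while you work, and freeze it in aliquots, since it breaks down with heat or alkali, especially with magnesium present.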